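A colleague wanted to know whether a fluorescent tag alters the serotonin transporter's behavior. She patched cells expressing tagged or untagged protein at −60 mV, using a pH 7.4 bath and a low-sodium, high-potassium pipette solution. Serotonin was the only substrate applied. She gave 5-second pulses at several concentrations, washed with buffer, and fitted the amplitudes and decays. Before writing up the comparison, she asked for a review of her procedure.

Her procedure is appropriate. Recordings like these go wrong when the substrate is a lipophilic amine, whose neutral form crosses the membrane, inhibits from inside and drifts back out to restart the current. Such a substrate calls for a pH 5.5 bath from the first recording. It also calls for washout directly into saturating blocker, because rebinding can prolong decay even in acid.

She applied only serotonin, which is too polar to build up appreciably by passive diffusion during brief pulses at micromolar concentrations. She can keep her data and finish in the ordinary way.

1. She should subtract the baseline and measure the steady current near the end of each pulse.

2. She should divide each amplitude by the response to 10 µM serotonin in that cell. This removes differences in expression, so the normalized maxima cannot compare the constructs' absolute capacities.

3. She should fit I = Imax·C/(Km + C) for each cell. A Km a little below 1 µM would be typical for the untagged protein.

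4. She should take washouts from about five to ten times Km, confirm that the solution exchanged within 100 ms, and fit single exponentials. A rate near 3 s⁻¹ is expected for the normal transporter.

5. She should compare Km and decay rate between constructs, treating cells as the replicates and giving confidence intervals.

6. She should state the ionic conditions beside each rate. With her pipette solution, decay normally reflects the potassium-dependent return of the transporter, so it should not be labeled a serotonin off-rate.

Laboratories have had mixed results concerning the permeation artifact, and she can check her own case by confirming that the curves level off and the washouts show no rebound. Nothing in her design requires an acidic bath or a blocker chase.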